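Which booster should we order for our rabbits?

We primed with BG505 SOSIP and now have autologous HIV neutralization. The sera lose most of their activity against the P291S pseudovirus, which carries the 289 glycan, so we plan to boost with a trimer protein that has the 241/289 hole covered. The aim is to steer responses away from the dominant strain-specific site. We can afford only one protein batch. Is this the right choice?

Hold the order until you have tested S241N, P291S and T465N separately, beside mutants at 357–360 and glycans 339/392. C3/V4 antibodies fail against P291S too, so you may have misidentified the dominant site.

Look for ID50s below half the parent's. Your booster makes sense if S241N lowers titers while the C3/V4 changes barely do, although fusion-peptide antibodies need excluding by footprint. If 357–360 and glycans 339/392 matter but S241N doesn't, plan around C3/V4. If 357–360 and T465N matter but neither other knock-in does, consider C3/465, remembering that T465N is an unvalidated discriminator.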